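A hasty reader would blame the enzyme. ProcM, which forms rings in peptides, can leave a FLAG-tagged peptide unclosed, yet work when the tag is swapped for HA. FLAG's dense charge is possibly the obstacle. What I take from this is that a detection aid can prevent the event being detected.

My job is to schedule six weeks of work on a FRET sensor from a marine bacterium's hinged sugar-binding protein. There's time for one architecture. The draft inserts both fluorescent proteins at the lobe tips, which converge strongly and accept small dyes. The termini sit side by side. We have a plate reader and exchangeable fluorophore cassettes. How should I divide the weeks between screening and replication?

This schedule also counts on a molecule working normally with something attached at its active parts. Additions there can block the process, and replicates would faithfully repeat the failure. My inserts are the FLAG tag, and lobe closure is ring formation, although I suspect bulk here, so I'd change position. Otherwise I might spend six weeks rejecting a good scaffold.

Dye tolerance can't vouch for whole proteins. Nearly stationary termini can give more hits, probably by reorienting the fluorophores, though only screening will tell for this protein. I'll spend three weeks building terminal fusions, crossing five native or circularly permuted donors with five such acceptors. Week four is for spectra at low and high sugar. The last two go to retesting and titrating clones whose donor and acceptor peaks change oppositely.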